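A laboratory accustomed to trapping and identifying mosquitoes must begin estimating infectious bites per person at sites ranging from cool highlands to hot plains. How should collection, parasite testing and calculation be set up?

Estimate the entomological inoculation rate for each site and month by multiplying bites per person per night by the proportion of mosquitoes carrying sporozoites.

1. Sample about 10 randomly chosen houses per site for two nights monthly over a year, logging temperature. Hang CDC light traps beside occupied bednets and calibrate them against human landing catches indoors and outdoors, with ethical approval and prophylaxis. Human-baited double nets are a safer alternative.
2. Identify females, store them individually on silica gel and resolve species complexes by PCR.
3. Test only heads and thoraces by CSP ELISA for falciparum and, where present, vivax. Abdomens carry oocysts that may never yield infectious bites, especially at temperature extremes. Retest positives after heating the homogenate at 100 °C for 10 minutes to exclude false positives. PCR is more sensitive but also detects other parasite stages.
4. Aim for 1,000 mosquitoes per site, using pools of up to 10 where positives are rare. Even then, a 1% rate has a 95% interval of roughly 0.5 to 1.8%.
5. Calculate by species, then sum across species and months, bootstrapping by house for intervals. Five bites nightly at 2% gives three infectious bites in 30 days.

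Never borrow sporozoite rates between climates. Highland catches may contain no positives, so trap more there and report the upper 95% limit, about three divided by the number tested.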